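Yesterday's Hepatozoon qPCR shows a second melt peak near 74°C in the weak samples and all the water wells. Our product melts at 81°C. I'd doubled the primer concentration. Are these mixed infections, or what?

That is almost certainly primer dimer. A mixed infection wouldn't appear in water, and a low-melting peak that shows up when template is scarce, just after doubling the primers, is the classic pattern.

1. Go back to the original primer concentration. If the peak persists, try 100, 200 and 300 nM with a weak positive and water, and take the lowest that doesn't delay the true product.
2. If needed, raise the annealing temperature by about 2°C, use a hot-start mix and set up on ice.
3. To confirm, run a water well, a weak sample and a strong positive on a 3% gel. Dimer usually runs as a fuzzy band below 100 bp. Contamination with your target would give a full-size band and an 81°C peak.

From yesterday's plate, samples with a clear 81°C peak are provisionally positive, provided the waters lack it. Don't quantify wells with both peaks, because dimer contributes to the Cq. Repeat those and any with only the 74°C peak, since dimer can outcompete a scarce target.

If a little dimer remains, read fluorescence in an extra step at about 78°C, where it has melted but your product hasn't. That only hides it, so redesign the primers if weak positives still drop out.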